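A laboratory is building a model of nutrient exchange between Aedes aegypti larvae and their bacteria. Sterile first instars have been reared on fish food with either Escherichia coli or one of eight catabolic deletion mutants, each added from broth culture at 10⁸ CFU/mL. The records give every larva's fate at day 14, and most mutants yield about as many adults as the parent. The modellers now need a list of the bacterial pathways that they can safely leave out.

The list cannot be drawn up until the mutants have been tested from a small inoculum. At 10⁸ CFU/mL, larvae receive a large mass of cells built from rich broth. These probably supply nutrients that the bacteria would otherwise have to make from the diet, so a useful pathway can look dispensable. A small inoculum must build its biomass from the fish food. Extra replicates at the high dose leave the compensation in place.

1. Wash the cells, and prepare the parent and every mutant at about 10³ and 10⁸ CFU/mL in the same experiment. Verify the doses by plating, give equal food, and include uninoculated controls.
2. Confirm that the parent reliably supports development at the low dose. Otherwise, titrate upwards to the lowest dose that works.
3. House sterile first instars individually, starting with five independent replicates. Record adults, stalled larvae and deaths daily for 14 days.
4. Count viable bacteria in the water over time and in fourth instars, especially at the low dose.
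5. Fit the binomial mixed model `adult ~ strain * dose + (1 | replicate)`. Compare each mutant with the parent within each dose, correcting for multiple comparisons.

Keep a pathway in the nutritional model if its mutant yields fewer adults at the low dose despite normal bacterial counts, and confirm the result by complementation. Recovery at the high dose indicates masking. If counts are also reduced, mark the pathway as unresolved, because poor growth or colonisation could explain the loss. Omit a pathway only when the low-dose confidence interval excludes a meaningful loss of adults, and record the dose and diet with that decision.

Evidence for masking is limited to fatty acid degradation in this host on fish food, and the threshold dose is unknown. Running both doses shows whether it affects the other pathways.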